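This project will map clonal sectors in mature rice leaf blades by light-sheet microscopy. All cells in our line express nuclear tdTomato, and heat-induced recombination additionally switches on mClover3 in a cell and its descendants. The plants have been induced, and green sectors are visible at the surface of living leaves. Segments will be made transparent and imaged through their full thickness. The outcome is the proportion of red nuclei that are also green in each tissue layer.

Red fluorescence will not be accepted as proof that green fluorescence survived. Retention in ClearSee is specific to the protein and its fixation. The 1.5 hours that preserves tdTomato, mTurquoise2 or mKOκ can leave mClover3 dim, making recombined cells appear unrecombined. Substituting mNeonGreen would not help, since scraping and overnight fixation both fail to preserve it adequately.

All segments will therefore be prepared to suit mClover3. We will scrape the wet adaxial surface two or three times, then fix 5 mm lengths for three hours under vacuum at room temperature in fresh 4% formaldehyde containing 0.1% Silwet L-77. The vacuum will be broken and restored five times initially, then every 15 minutes. Two one-minute saline buffer washes will precede up to four weeks in ClearSee.

Because support for these conditions is only qualitative, we will first compare live, freshly fixed and cleared parts of one sector at equal depth and settings, with wild type for background. Scoring will begin only if shallow green nuclei remain bright. Layers damaged by scraping will be excluded.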